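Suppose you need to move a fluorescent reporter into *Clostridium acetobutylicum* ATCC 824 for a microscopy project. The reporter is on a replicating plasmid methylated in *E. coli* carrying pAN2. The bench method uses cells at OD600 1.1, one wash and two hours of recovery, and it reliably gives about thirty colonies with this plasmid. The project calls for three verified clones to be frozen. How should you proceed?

1. **Match the method to the number of clones.** The classic preparation becomes a limitation when high yield is needed. For such jobs, harvest at OD600 0.2–0.25, two washes, 10% DMSO and at least four hours of recovery can give around 3,000 times more transformants, with results that vary by lab. You need three clones and routinely get thirty, so use the bench method.
2. **Use the methylated stock.** Methylation protects the plasmid from the host's restriction system.
3. **Harvest at OD600 1.1 and wash once in cold anaerobic buffer.** Washing removes salts that can cause arcing, and excluding oxygen keeps the cells viable.
4. **Pulse at the usual settings and recover for two hours at 37°C.** This lets the cells express the resistance marker before they meet the antibiotic.
5. **Plate on selective medium and restreak about six colonies.** Restreaking gives pure isolates, and picking six leaves you spares.
6. **Verify the clones as usual and freeze three.** Extra colonies would add nothing to this project, so move on to the microscopy.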